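Glance at the high melting temperature of an HIV vaccine protein, and you might conclude that it will last. In warm buffer it does. But mix it with a carbomer-lecithin adjuvant, which is there to strengthen the immune response, and antibodies may no longer recognise it three days later. We don't know the mechanism.

What carries over to other fields is that survival depends on a material's surroundings, and the clock starts when they meet. Let's take that to a fish farm.

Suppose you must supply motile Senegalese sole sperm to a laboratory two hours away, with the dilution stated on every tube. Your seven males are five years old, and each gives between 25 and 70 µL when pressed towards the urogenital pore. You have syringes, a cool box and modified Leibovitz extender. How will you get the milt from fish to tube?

Our fragile material is the sperm, and what it meets is urine, which probably switches it on too soon. Here the clock runs in minutes. Collect dry to get a tidy measurement, and you'll send off weakened sperm, then perhaps blame the journey.

The vaccine scientist can choose another formulation. You can hardly avoid the urine, so you dilute it the moment it appears. Load for your smallest yield, which means 100 µL of extender, sitting right at the tip. Draw every drop into it, clean or not, and mix gently. Now subtract the preload to find your milt volume, and top up until the extender is four times that. Label the tube as a fivefold dilution and send it at 4 °C.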